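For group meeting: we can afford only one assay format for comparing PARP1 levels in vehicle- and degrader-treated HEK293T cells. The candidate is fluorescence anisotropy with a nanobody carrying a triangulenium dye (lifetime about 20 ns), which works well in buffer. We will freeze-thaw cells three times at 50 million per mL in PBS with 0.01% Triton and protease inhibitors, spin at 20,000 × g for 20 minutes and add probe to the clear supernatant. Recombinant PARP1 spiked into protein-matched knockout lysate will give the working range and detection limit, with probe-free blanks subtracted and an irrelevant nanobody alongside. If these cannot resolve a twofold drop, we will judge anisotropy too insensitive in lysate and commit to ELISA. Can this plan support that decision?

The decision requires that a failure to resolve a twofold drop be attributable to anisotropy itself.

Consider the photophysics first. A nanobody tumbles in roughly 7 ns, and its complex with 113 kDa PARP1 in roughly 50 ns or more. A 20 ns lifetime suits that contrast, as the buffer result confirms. Consider next whether the preparation preserves that contrast. It depends on unbound nanobody continuing to tumble quickly. A clear supernatant from so dense a suspension still carries dissolved RNA and DNA, which may raise viscosity or bind a positively charged dye. Either would lift the baseline towards the bound value. Matched standards and an irrelevant nanobody can correct for that shift, but the window remains compressed, and the resulting detection limit would describe this particular lysate.

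Theory does not settle whether the loss is serious. Its importance is suggested by a small amount of experimental data: undigested freeze-thaw lysate tends to read well above buffer, and nuclease treatment removes a useful part of the excess. The mechanism remains unproven.

A negative result from the present plan would therefore not warrant abandoning anisotropy. Add 5 mM MgCl₂, use EDTA-free inhibitors, and incubate samples and knockout lysate with a Benzonase-type nuclease for 90 minutes at 37 °C before spinning. Reading the irrelevant probe with and without digestion, against buffer, will show how much background was removable. An immunoblot should confirm that PARP1 survives in the supernatant. Then establish the working range, and choose ELISA if a twofold drop is still unresolved.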